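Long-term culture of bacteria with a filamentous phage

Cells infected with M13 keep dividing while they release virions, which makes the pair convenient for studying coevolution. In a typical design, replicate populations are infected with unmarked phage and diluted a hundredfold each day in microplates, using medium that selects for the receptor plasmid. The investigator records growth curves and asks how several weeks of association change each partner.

Add about 1% uninfected ancestral cells at every transfer. Grow the ancestor overnight from frozen stock in the experimental medium, dilute it 1:100, and combine 2 µl with 2 µl of the previous whole culture and 196 µl of medium. Adjust the dilution if the two undiluted cultures differ in density.

Without this addition, most populations may stop yielding phage within a few weeks, even where infection initially speeds growth. The likely reason is that phage copy number falls in established infections and some daughters inherit none, although host resistance may also contribute. Fresh hosts probably restore production by becoming infected.

Keep the supplement small, because it displaces evolving cells, and give it to uninfected controls as well. The lowest effective fraction is unknown, but a pilot with several fractions can guide the choice. Omit it when vertical transmission is itself the treatment, and provide extra replicates instead.

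Verify persistence every five passages and at the end by spotting each population's filtrate on susceptible ancestor. Follow negatives with PCR. Growth curves cannot substitute, because populations may remain fast without detectable phage.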